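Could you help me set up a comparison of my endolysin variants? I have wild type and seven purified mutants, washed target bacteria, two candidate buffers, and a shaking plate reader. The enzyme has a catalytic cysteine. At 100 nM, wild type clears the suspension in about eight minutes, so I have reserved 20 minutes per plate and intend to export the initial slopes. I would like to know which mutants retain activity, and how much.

Change your reservation first, because the slowest mutant must set the run length. A weakened endolysin can leave turbidity almost untouched for more than an hour, then lyse quickly and ultimately kill about as well as wild type. Your schedule would score it as dead.

1. **Allow at least three hours.** Keep going if curves have not flattened at the bottom. Some enzymes show little delay, and support for this duration is narrow, so you can shorten future runs once you have watched the slowest mutant finish.

2. **Match the wells.** Use 100 nM throughout, since the delay varies with dose. Begin near OD 0.6 and shake briefly every five minutes. Read once a minute, or faster at first to capture wild type.

3. **Include controls.** Follow cells without enzyme in both buffers. Add parallel reactions containing 10 mM dithiothreitol. It can affect the delay even with pre-reduced enzyme, so improvement does not prove prior oxidation.

4. **Fit complete curves.** Correct for control decay, then use OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 and A2 are the top and bottom plateaus, t0 is the halfway time, and τ describes the width. Check the raw traces too, as correction can create apparent differences in final OD.

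5. **Give two numbers beside wild type.** These are the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ). A mutation may change one far more than the other.

6. **Handle exceptions explicitly.** When a trace drops at once, measure its steepest slope and call the lag unresolved. Distrust fits to unfinished traces. For flat ones, write "no lysis within three hours at 100 nM."

7. **Plate for survivors.** Sample at roughly one and three hours, alongside untreated cells of the same age. The later count reveals delayed killing, while the earlier one exposes defects that a final count would conceal.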